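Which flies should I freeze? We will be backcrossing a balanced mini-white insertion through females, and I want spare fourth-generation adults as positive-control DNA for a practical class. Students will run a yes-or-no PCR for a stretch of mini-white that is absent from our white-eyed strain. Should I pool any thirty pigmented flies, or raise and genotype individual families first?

Pool them. You are admittedly grouping animals by a shared marker after recombination, and such a group can contain different insertions if the starting chromosome had more than one. That matters whenever the conclusion concerns a particular locus. Backcrossed jeb[k05644] splits into orange flies with the allele and red flies without it, both lines being homozygous lethal, so anyone studying that gene must isolate and genotype each shade.

Your stock might split as well, but your students are asking only whether mini-white is present. Every pigmented fly has it, whatever its address, and differences in copy number won't change a yes into a no.

Freeze thirty pigmented adults of any shade, make one DNA preparation, and aliquot it. Use the white-eyed strain as the negative control.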